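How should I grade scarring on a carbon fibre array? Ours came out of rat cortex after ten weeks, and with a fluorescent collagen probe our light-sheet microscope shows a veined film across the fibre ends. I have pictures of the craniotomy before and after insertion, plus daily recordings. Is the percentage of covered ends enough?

Native pia is rich in collagen and can leave the brain with an implant, carrying its vessel pattern along. Your percentage could therefore count normal membrane. Trace the film's vessels end-on, mirror them, and superimpose them at the implant site in your earlier picture. Agreement indicates pia, which should not count as scar, although both may be present. This test is not well established, so confirm that rotated traces fit worse. Then check those fibres' recordings. Large spikes near the end support displacement during extraction, whereas silence cannot establish failed penetration.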